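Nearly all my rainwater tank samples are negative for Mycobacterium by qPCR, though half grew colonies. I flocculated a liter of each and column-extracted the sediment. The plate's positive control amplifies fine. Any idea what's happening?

My best bet is that flocculant is carrying into the extraction. Metal salts can bind released DNA, so it is discarded with the debris, and can also inhibit PCR. Your plate control tests neither problem.

Spike control DNA into a few extracts and water, and run unspiked extracts neat and at 1:10. Also extract equal amounts of cultured mycobacteria with and without floc. Then work through these:

1. If only cells with floc give poor signal, and extracts aren't inhibitory, you are losing DNA. Dissolve metal floc in EDTA at pH 8, pellet the cells and wash before lysis.
2. If spiked extracts run late or dilution helps, you have inhibition from metal or roof-derived humics. Use an inhibitor-removal kit and add BSA at 0.4 µg/µL.
3. If cells alone extract poorly, add bead beating with 0.1 mm beads, since mycobacteria resist ordinary column-kit lysis.
4. If everything passes, check capture with a spiked liter of non-autoclaved tank water, assaying both floc and supernatant. Soft rainwater may need bicarbonate to form good floc. If you use lanthanum, try adding 20 mM sodium bicarbonate (1.68 g/L) first, though the benefit depends on the water and species. Numbers may also be too low, since each well receives only a fraction of the extract.

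Confirm a few colonies by acid-fast stain and your qPCR too, as they may be something else or missed by your primers.

The fallback is filtering a liter through a 0.2 µm membrane and bead beating that. Treat the existing negatives as inconclusive.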